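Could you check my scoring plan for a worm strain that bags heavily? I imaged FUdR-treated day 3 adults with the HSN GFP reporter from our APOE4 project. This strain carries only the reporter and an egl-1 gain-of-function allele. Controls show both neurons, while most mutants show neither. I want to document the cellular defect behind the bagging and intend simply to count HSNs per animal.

Go ahead and count cells. Counts can miss damage in young APOE4 adults, where surviving HSNs develop kinked or hooked proximal axons that need their own score. Your strain instead carries an egl-1 gain-of-function allele, which makes HSNs undergo programmed death in the embryo, before they grow axons. Absence is the defect itself.

Blind the images, record zero, one or two HSNs per animal, and compare strains with a chi-squared test. Confirm missing somas with differential interference contrast optics, then report the counts alongside bagging.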